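When does finding nothing mean that nothing was there? Biochemists locate a drug's binding sites by tagging them, partly digesting the protein complex and spinning it through a gradient. A heavily tagged piece can stay near the top, possibly loosened by detergent. Anyone examining only the main band could overlook that site.

Soil scientists isolate minerals in a dense salt solution, then commonly rinse out the salt. Some organic carbon leaves too, and the minerals appear to store less than they do. In each case, preparation decides which part of the target reaches the instrument.

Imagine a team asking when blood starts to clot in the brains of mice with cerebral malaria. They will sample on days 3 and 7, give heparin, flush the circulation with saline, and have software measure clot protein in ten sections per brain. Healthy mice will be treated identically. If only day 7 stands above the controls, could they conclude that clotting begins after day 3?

Their claim concerns everything in the vessels, but their measurement covers only what stays put. The flush corresponds to the soil rinse, the section to the main band, and any loose clot to the stray fragment. The physical forces differ, yet all three procedures favour the firmly held.

Analogy cannot tell us whether early clots are loose. That comes from watching living mice, where the evidence, though limited, is that small clots drift and dissolve as early as day 3. Flushing probably sweeps them out. The team could therefore date stable deposits, but calling that the onset might put it days late.

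Finding the beginning requires a measurement with no flush and no heparin. The team should inject fluorescent fibrinogen, the raw material of clots, 48 and 24 hours ahead, then film surface vessels through thinned skull for 15–45 minutes in infected and healthy mice. They can flush and section the same brains afterwards. Clots seen in life but absent from the slides would mark a missed stage, and first clots and first lasting deposits should each get their own date.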